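Counterstaining a sensory ganglion with a Nissl dye serves to mark out the neurons among which gene delivery will be scored. At high vector doses, some intensely expressing neurons fail to stain, perhaps through disrupted protein synthesis, and the score comes out too low.

Plate readings of macrophage oxidant production suffer a comparable omission. Inflammatory stimulation ruptures normal cells, which stop contributing fluorescence, so their response can look no greater than that of rupture-resistant mutants. The mechanisms differ, but both measurements leave out the hardest-hit cells.

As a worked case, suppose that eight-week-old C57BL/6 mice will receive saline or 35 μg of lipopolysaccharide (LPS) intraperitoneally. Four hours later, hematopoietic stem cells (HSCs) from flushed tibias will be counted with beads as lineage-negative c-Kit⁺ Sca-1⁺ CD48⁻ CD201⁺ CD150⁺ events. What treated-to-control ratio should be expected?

Once again, detection rests on a property that treatment can take away, so affected cells may exclude themselves. CD201 is the counterpart of the Nissl dye, because LPS markedly suppresses it within four hours. The true ratio gets multiplied by the treated CD201⁺ fraction over the control fraction. If those were 30% and 60%, an unchanged population would give 0.5, falsely suggesting depletion.

Unlike burst macrophages, these HSCs are still in the tube, so regating recovers them. End the gate at live, single, lineage-negative c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells, and expect a ratio near one, on modest evidence confined to this dose, strain and hour. Then report CD201 percentage, intensity and subset counts separately, placing the boundary with a fluorescence-minus-one control.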